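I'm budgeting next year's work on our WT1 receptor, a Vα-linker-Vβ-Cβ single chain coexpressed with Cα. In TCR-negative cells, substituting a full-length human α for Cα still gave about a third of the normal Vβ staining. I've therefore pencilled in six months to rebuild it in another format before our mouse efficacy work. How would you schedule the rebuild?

Schedule a competition experiment first, because you may not need to rebuild. Almost any α rescues this format when no β is available, sometimes to around half of normal staining.

Begin by making a CDR3α point mutant that expresses with Cα but loses multimer binding. Test both versions alone, with Cα, with α, and with α plus Cα. Crucially, repeat the α conditions with a nonparental, full-length β from another Vβ family. Include parental and several unrelated human α chains.

After subtracting scTCR-only background, divide Vβ fluorescence with α plus β by that with Cα. You want a low ratio, little mutant binding restored by parental α (which reveals Vα replacement), and strong unmutated binding with everything present. Evidence is limited and no cutoff exists, so run replicates.

Next, compare mutant plus parental α against mutant plus Cα in primary T cells, using multimer, titrated peptide and processed antigen. If replacement persists, try a disulfide between Vα and the linker's C-terminal end. Spend the six months only if that fails.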